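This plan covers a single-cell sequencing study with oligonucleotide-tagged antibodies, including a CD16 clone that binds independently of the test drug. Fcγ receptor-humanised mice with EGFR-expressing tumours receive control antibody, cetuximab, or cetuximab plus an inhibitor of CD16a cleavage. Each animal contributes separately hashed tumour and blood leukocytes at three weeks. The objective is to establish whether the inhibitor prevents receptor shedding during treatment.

The primary endpoint will be each mouse's percentage of blood NK cells with CD16 tag counts above background, identifying NK cells without CD16. Blockade will be inferred if cetuximab lowers this percentage against control and adding the inhibitor raises it against cetuximab. Because precedent is limited, a pilot will check both differences.

Tumour NK and macrophage counts will be descriptive only. Antibody tags measure remaining surface receptor, which can fall within tumours despite effective treatment, probably through altered synthesis or internalisation. Low tumour values will therefore not count against the inhibitor.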